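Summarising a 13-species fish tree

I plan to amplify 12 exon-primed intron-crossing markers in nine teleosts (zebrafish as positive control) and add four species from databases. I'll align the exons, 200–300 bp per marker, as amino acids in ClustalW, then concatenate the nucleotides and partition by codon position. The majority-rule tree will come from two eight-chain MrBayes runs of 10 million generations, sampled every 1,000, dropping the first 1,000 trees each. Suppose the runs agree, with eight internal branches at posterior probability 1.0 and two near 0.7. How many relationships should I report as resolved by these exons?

Let's count what there is to resolve. An unrooted tree of 13 species has ten internal branches, so our eight plus two account for them all. We have roughly 2,400–3,600 aligned bases, and discarding 10% of each run leaves about 18,000 trees. Agreement between the runs suggests that the support values reflect the data and model, so running longer is unlikely to move 0.7 much.

Now, what does a posterior respond to? It responds to shared site patterns, which can arise from something other than shared ancestry. Across teleosts, third positions can saturate or converge in base composition. Partitioning by codon position accommodates their faster rate, though not compositional differences among lineages. To produce a false 1.0, that bias would have to outweigh the slower sites across twelve markers. This is possible on a short branch between long ones, but nothing described points to it, and rerunning without third positions is an easy check.

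Could we have amplified the wrong thing, such as a paralogue or carried-over zebrafish DNA? Carry-over would be obvious as near-identical sequence, especially in the introns. A stray paralogue would affect one marker in twelve and would need to overpower the rest, so we have no particular reason to discount a branch for that.

And if the exons held no historical signal? We would expect sampled trees to wander among alternatives, leaving a mostly collapsed consensus. An effectively zero-length branch can reach 0.7 by chance, and occasionally higher, but eight at 1.0 would be very unlikely.

So we report eight of the ten relationships as resolved by these concatenated exons under this model. The other two will appear in the majority-rule tree because they exceed 0.5, but each leaves about 30% probability for alternatives, so we show their values and describe them as unresolved.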